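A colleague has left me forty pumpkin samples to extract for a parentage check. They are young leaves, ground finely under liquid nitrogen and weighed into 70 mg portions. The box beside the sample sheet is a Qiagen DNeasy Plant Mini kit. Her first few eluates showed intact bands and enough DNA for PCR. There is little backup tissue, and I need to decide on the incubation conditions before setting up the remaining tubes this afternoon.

Young pumpkin leaves make me wonder whether heating will cost me DNA. That can happen to squash and some other eudicot crops in the CTAB-based Norgen kit, where ten minutes at room temperature can recover more than ten minutes at 65°C. The proposed reason is that heat dissolves contaminants that interfere with column binding.

My kit, however, is DNeasy, which lyses with SDS. The case for omitting heat belongs to that CTAB kit, and the species alone is no reason to transfer it. Evidence for SDS kits is sparse, but it points to no gain and possibly a loss in squash. With so little backup tissue, I will follow the standard procedure.

I will preheat the block, add 400 µL Buffer AP1 and 4 µL RNase A to each powder, vortex, and incubate at 65°C for ten minutes, inverting two or three times. Then I will complete the precipitation, filtration, binding, washes and elution as directed. Each eluate will get its own fluorometer reading before I dilute it for PCR.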